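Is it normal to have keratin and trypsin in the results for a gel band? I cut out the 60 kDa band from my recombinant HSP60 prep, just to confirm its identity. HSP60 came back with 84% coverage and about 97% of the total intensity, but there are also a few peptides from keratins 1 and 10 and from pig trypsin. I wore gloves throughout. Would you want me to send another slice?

Yes, that's normal, and there's no need to send another slice. With 84% coverage and about 97% of the intensity, your band is HSP60.

The pig trypsin is the enzyme added to digest your protein, and it always cuts itself a little. Keratins 1 and 10 come from skin flakes and dust, which get into gels and staining trays even when you wear gloves. Neither suggests a problem with your prep, so you can record the identity as confirmed and carry on.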